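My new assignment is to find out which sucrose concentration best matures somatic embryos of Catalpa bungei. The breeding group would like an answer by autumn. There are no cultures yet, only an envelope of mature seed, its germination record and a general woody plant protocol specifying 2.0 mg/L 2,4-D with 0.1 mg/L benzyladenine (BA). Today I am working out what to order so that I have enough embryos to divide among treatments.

Everything depends on having living starting tissue, and that protocol would probably leave me with brown, necrotic callus. I need cytokinin to dominate, so I will start on MS plus 1.5 mg/L BA and 0.2 mg/L naphthaleneacetic acid. Around half the explants should form green callus. I must resist discarding those compact lumps, since embryogenic tissue comes from them after a spell on DKW medium and a move back to MS, both with BA, zeatin and a little auxin. DKW and zeatin go on the order. The route is unproven for our seed, so I will check an early batch for embryos.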